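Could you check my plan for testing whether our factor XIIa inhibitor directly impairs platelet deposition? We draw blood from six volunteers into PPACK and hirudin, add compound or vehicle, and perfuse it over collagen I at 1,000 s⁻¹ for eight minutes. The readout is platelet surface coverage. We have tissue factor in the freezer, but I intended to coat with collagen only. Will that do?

Yes, collagen alone suits this question.

The coating would need rethinking if you were measuring fibrin in recalcified blood. Collagen yields little fibrin in a short arterial run, so factor XIIa blockade can remove more when immobilised tissue factor is present. Laboratories differ on this, so check both coatings with corn trypsin inhibitor if you later study coagulation.

Your blood contains PPACK and hirudin, however. Thrombin is blocked, and there is no fibrin signal for tissue factor to raise. Collagen already supports the platelet deposition you want to measure.

1. Run compound and vehicle from each donor, matching solvent and incubation time and alternating their order.
2. Include an αIIbβ3 blocker to show that you can detect impaired aggregate growth.
3. Image fixed positions every two minutes, using one threshold throughout.
4. Subtract treated from vehicle coverage within each donor, and report the mean difference with its confidence interval.

A reproducible decrease would point to an effect on platelet deposition that is independent of thrombin.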